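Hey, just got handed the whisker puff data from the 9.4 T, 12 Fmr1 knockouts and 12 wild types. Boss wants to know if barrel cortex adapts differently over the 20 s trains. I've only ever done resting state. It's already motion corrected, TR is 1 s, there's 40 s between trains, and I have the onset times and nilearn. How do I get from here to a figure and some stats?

I'd extract each animal's average response and compare one adaptation score per animal.

- Draw a contralateral barrel cortex ROI from an atlas or anatomy, blind to genotype, and check it on each EPI.
- Extract its mean signal with NiftiMasker, using your mask, motion confounds, t_r=1, high_pass=0.008 and standardize=False. Save the raw mean first for scaling to percent change.
- Cut epochs from -5 to 45 s, subtract the prestimulus baseline, and average within animal.
- Calculate (early minus late)/early, fixing windows beforehand at around 3 to 6 s and 15 to 20 s. Use the plain difference if early responses are weak.
- Compare genotypes with Welch's t-test, reporting the confidence interval and early amplitudes too.
- Measure any post-train undershoot, timing it from the pooled curve. Each puff's undershoot can subtract from later responses and mimic adaptation. This is less certain in mice, but if undershoots differ, also compare scores adjusted for them.

Plot group time courses with SEM beside individual scores. Check that anaesthesia matched, since it strongly affects response shape.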